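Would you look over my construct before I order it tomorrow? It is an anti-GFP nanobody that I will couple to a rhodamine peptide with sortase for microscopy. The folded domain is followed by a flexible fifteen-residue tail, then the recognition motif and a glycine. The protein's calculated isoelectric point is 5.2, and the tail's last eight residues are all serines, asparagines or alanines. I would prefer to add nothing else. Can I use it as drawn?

Ligation speed depends partly on the residues just ahead of the motif, where a run of aspartates and glutamates can slow the reaction even in a mobile tail. Yours has none there, whatever the overall isoelectric point, and the folded domain is well away. Order it as drawn, without an added spacer. Try a small room-temperature reaction at your intended rhodamine peptide concentration, monitor it by intact mass, and stop once product no longer increases. Then confirm that it binds GFP like the unlabeled nanobody.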